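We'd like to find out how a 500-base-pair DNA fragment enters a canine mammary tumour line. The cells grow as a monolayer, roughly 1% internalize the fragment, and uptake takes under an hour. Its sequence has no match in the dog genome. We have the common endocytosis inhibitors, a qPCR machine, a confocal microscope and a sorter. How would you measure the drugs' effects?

Amplifying host DNA is the usual fear, but your fragment's foreign sequence takes care of that. I'd think more about how few cells produce the effect you want. When a measurement pools a small responsive group with a large remainder, a modest contrary change in the remainder can erase the response. RNA researchers see something similar when faster splicing leaves a profile along an intron flat, probably because discarded introns linger in the sample and slope the other way.

Your inhibitors can block uptake in only 1% of cells, but could injure any of them. In mouse carcinoma cells, some raise bulk qPCR readings about 5- to 30-fold even after surface digestion, apparently by letting DNA through damaged membranes. If yours behave likewise, a successful block could look like stimulation. The offending drugs differ between lines, so you'll need to check your own.

Start with fluorescent DNA, strip with protease, and confirm by confocal microscopy what fraction has it inside. Then titrate several drugs per pathway, with an impermeant dye present during DNA exposure. Suspect damage if the DNA-positive fraction grows. Keep doses at which newly leaky cells, allowing for their DNA brightness, amount to far less than the competent fraction.

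At those doses, digest with DNase and then proteinase K, and run qPCR against a genomic reference. If leakage persists, sort intact cells or change drugs. Name a route only when independent inhibitors reproducibly lower internalized DNA.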